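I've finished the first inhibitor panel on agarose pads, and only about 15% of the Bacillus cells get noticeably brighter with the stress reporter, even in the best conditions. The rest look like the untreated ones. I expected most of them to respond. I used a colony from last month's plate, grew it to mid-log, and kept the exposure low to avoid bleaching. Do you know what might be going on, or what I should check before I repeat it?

If this is a sigma B reporter, 15% may be real. On pads, energy stress can trigger brief, unsynchronised pulses, so only some cells look bright at once. Imaging every 10 minutes for three hours will show whether they take turns. If your panel includes mycophenolic acid, follow it for six hours or more, since its response can take hours to build, whereas CCCP's can rise and fade early.

Before repeating the panel, give a liquid culture 4% ethanol and image it after 30 to 45 minutes, alongside untreated cells. If most respond, the strain and imaging are fine, so try a dose series with inhibitor cast into the pads, since drug-free agarose dilutes it.

If few respond, try a longer exposure, as you may be seeing only the brightest cells. The old plate could also have given you a mixed population, so restreak from the freezer and test three colonies. Score cells against the untreated intensity distribution, because modest shifts are easily missed by eye.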